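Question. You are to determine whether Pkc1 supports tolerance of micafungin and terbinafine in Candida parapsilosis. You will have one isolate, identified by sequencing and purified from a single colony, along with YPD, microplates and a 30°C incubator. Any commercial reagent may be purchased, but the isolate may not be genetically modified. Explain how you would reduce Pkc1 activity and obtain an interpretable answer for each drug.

Model answer. Confusion with closely related species, a common concern with this yeast, is ruled out by the sequencing.

The restriction on genetics means that every test will involve a pair of compounds. Growth then reflects their effects on each other as well as on the cell, and one pair may be antagonistic while another is not. A single inhibitor could thus succeed with micafungin, fail with terbinafine, and lead to the false claim that Pkc1 protects only against cell wall damage.

Limited evidence from C. albicans identifies the pair to distrust. Cercosporamide, although relatively selective, can overlook Pkc1's role in terbinafine tolerance, and reportedly lets hypersensitive mutants resist the drug, probably through inactivation. In C. parapsilosis this remains a possibility to be checked.

I would therefore pair terbinafine with staurosporine, and test micafungin with each inhibitor. After titrating the inhibitors alone, using about 5 to 1,000 ng/mL for staurosporine, I would take the highest doses permitting about 90% growth. I would read antifungal gradients at 48 hours, normalise them to matching antifungal-free controls, and regard a reduced MIC80 as support short of proof.

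Enhancement of micafungin would show that an inhibitor is active, without clearing it for terbinafine. For each pair separately, I would look for improved growth at inhibitory antifungal concentrations, and replace any inhibitor that produced it.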